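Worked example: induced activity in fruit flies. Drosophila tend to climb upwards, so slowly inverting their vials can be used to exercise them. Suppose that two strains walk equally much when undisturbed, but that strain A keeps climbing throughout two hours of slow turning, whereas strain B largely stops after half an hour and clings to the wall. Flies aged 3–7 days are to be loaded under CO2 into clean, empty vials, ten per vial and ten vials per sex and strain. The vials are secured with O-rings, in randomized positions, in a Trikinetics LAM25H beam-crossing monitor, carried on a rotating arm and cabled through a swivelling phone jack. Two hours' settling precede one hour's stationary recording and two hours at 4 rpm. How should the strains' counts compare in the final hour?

A beam-crossing monitor registers a count when a fly interrupts infrared light passing across its vial. The comparison therefore depends on whether counts still represent walking once the apparatus turns.

Rotation might disturb detection, either by moving vials through the beams or by interrupting the connection. Here, however, the vials are secured to the monitor, so emitters, detectors and vials turn together. A fly clinging to the wall stays fixed relative to the beams and is not carried through them. The swivel prevents the cable from winding up, and there is no loose food to slide about. Occasional electrical or stray-light artefacts would fall on both strains because positions are randomized. They would have to swamp or erase most real crossings to conceal the difference, which is unlikely.

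Passive tumbling could also give counts from inactive flies. At 4 rpm, though, the centrifugal acceleration at a radius of roughly 10 cm is only about 0.2% of gravity, and the motion is smooth. Strain B is stated to cling, so falls should contribute little. Meanwhile, each inversion takes 7.5 seconds, enough for a climbing fly to cover several centimetres and repeatedly pass the beams.

The flies' condition is a further consideration, since they undergo anaesthesia and about five hours without food or water. Two hours allows substantial recovery from brief CO2 exposure, and healthy young adults ordinarily tolerate that much deprivation at moderate humidity. Either might shift absolute activity, but neither is likely to cancel so large a behavioural contrast.

Strain A should therefore give clearly more counts than strain B in the final hour, compared within each sex, despite similar counts during the stationary hour. Strain B should fall to a low level after the first half hour of turning, while strain A's counts remain high.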